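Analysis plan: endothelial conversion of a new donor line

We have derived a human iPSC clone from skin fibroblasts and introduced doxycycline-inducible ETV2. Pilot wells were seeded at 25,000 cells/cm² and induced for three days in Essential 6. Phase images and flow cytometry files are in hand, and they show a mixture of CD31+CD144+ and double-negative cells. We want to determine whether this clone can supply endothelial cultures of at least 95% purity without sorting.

We will not judge the clone on the pilot. Removing pluripotency factors does not guarantee conversion, and Essential 6 contains insulin, which can reduce purity during ETV2 induction. The pilot was also sparse.

Induction medium will be the primary factor. Cells will be seeded on Matrigel in mTeSR with ROCK inhibitor at 100,000, 200,000 and 300,000 cells/cm², aiming for near confluence overnight. Wells will then receive either unsupplemented DMEM/F12 or Essential 6, each with 1 µg/mL doxycycline, for three days. We include both because support for plain medium is limited and reports from other groups conflict.

The primary outcome will be the day 3 double-positive percentage among live single cells, across three independent inductions. Cell loss is expected in plain medium and will not count as failure. Yield per input cell will be recorded on day 3 and judged on day 5, after replating on collagen IV in endothelial growth medium.

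We will adopt the highest-yielding condition that reaches 95% purity. Silencing and copy number will be investigated only if none qualifies.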